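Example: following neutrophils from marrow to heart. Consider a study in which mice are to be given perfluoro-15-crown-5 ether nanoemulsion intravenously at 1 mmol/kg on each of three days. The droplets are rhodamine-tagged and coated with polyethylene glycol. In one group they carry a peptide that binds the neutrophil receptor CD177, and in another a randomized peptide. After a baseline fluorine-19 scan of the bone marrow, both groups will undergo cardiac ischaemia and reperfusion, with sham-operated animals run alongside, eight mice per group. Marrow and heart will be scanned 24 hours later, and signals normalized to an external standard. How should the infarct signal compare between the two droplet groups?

Tissue has essentially no fluorine background, so the signal measures how much tracer has arrived. Over the three loading days, the CD177-binding droplets label neutrophils, including the large reserve in the marrow. Ischaemia and reperfusion mobilize that reserve, and at 24 hours neutrophils are near their peak in the infarct, bringing their fluorine with them.

Could droplets reach the infarct just as well without targeting, by leaking through injured vessels or travelling in monocytes? Some will, but the polyethylene glycol coat suppresses nonspecific uptake, and dosing precedes the injury, allowing free droplets to clear in part. Both groups also share the dose and coating, so these routes supply a background that the randomized peptide measures. Only the binding peptide efficiently loads the most abundant cell entering the heart at this time.

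The infarct signal should therefore be clearly higher with the CD177-targeted droplets, accompanied by a fall in marrow signal from baseline. The randomized-peptide group should show a weak infarct signal, and sham hearts little or none.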